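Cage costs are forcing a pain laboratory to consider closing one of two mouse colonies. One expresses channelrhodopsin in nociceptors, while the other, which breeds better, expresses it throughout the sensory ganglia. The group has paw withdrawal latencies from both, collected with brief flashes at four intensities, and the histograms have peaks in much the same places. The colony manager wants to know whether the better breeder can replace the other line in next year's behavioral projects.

Keep both colonies until you have compared them under slowly rising light as well as flashes, examining each animal's consistency along with its speed.

The reasoning starts with how a withdrawal arises. Light drives afferents, and the spinal cord combines their signals. A flash produces a synchronized volley, and brightening it still produces a synchronized volley. Agreement at four intensities therefore establishes similarity for just one kind of input. Gradual light spreads firing out and may let touch fibers inhibit nociceptive signaling, although that explanation is untested.

It follows that you must vary the time course. Mount the source, fix the spot size, and program I(t) = Imax × t/T with T = 15 s, stopping at withdrawal. Late responses need room to appear, so pilot Imax until the quicker line withdraws at roughly 1–2 s, then use it for everyone.

For a matched reference, find individual 50% thresholds using 100 ms pulses, five at each of five intensities, then deliver three at each of several increments above threshold. Report proportions and latencies of fast and slow responses, divided at the histogram's trough.

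If competing signals balance differently on each trial, one mouse may respond sometimes early and sometimes late. An average conceals this. Hence collect at least seven ramps per mouse, counterbalanced with pulses and at least two minutes apart. Calculate each animal's median and coefficient of variation, SD/mean, and compare lines with mice as the units. Plot cumulative distributions for both waveforms. Count nonresponses and censor them at 15 s, since deletion erases the slow tail.

Other causes also affect latency, so verify illumination on video, check for drift, and give opsin-negative mice full ramps to exclude heating. Opsin desensitization remains a complication. Film licking and guarding, because later withdrawal need not mean less pain.

If either ramp summary differs substantially, the lines are not interchangeable. The approach rests on little evidence and its settings are starting points, so let your own distributions decide.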